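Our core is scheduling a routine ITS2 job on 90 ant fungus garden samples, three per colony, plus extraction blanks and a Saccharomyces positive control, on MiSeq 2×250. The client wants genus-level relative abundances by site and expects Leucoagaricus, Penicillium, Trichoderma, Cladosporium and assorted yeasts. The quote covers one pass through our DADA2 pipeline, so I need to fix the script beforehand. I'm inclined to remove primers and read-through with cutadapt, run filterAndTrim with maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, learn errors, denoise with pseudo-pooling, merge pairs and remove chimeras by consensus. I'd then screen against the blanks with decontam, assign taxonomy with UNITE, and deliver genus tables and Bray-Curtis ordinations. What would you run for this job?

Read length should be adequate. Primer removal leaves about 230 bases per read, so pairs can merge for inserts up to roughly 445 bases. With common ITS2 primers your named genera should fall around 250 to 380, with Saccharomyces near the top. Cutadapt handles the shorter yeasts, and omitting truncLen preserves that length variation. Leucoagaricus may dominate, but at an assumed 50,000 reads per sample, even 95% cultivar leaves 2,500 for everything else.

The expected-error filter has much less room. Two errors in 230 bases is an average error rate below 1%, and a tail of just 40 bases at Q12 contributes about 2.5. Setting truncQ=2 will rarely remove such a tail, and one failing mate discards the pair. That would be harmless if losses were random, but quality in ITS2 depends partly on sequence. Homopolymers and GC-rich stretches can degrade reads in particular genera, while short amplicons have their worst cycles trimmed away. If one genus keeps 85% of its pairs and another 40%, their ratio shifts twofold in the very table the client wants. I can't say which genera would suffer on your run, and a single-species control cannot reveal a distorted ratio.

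Any remedy has to carry those reads all the way to the table, so would a pair rescued at the filter survive the next steps? Raising maxEE would admit it with its bad tail still attached. That tail lies where the mates overlap, and merging by default permits no mismatches, so errors that survive denoising could eliminate the same genus later. Cutting each read where its own quality falls addresses both steps, while letting good reads keep their length.

I would therefore put Trimmomatic in paired mode, with SLIDINGWINDOW:5:20 as a reasonable setting, between cutadapt and filterAndTrim for all samples. Keep maxEE=c(2,2), use no fixed truncation, learn errors from the trimmed reads and run the remainder as written. The cost is that shortened mates must still span the insert with twelve bases of overlap. To expose losses from that, script a forward-only genus table in the same pass, and tell the client about any genus that is much scarcer after merging.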